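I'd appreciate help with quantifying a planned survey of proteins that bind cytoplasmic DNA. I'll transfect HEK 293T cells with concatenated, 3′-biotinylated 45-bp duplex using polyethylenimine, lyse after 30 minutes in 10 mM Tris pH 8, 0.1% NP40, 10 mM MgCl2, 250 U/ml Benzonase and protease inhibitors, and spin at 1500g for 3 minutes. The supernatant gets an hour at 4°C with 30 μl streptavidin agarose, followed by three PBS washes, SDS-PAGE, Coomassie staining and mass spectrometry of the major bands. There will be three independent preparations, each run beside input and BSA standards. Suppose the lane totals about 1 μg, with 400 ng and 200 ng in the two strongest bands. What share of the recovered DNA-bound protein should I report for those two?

The two bands make up 600 ng of 1 µg, or 60% of the lane. Calling that a share of DNA-bound protein requires the DNA to keep linking proteins to biotin throughout capture.

The lysis buffer works against this. Benzonase degrades DNA as well as RNA, and pH 8, low salt and magnesium suit it well. One unit digests roughly 37 µg of DNA in 30 minutes at 37°C, so a milliliter of this buffer has a nominal capacity of about 9 mg. The transfected bait is probably micrograms to tens of micrograms, with only part entering cells. Even a hundredfold slowdown in the cold leaves capacity for roughly 200 µg during the bead incubation. Cellular RNA will compete, and polyethylenimine or bound proteins may shelter some stretches, but one cut between a protein and its biotin anchor is enough to release it. The 3′ tag offers no protection against an endonuclease.

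A visible lane could still appear. The beads will capture biotinylated DNA stubs and endogenous biotinylated proteins such as acetyl-CoA carboxylase, retain sticky proteins through mild PBS washes, and shed streptavidin if boiled. Together, these could plausibly supply a microgram from 30 µl of resin. Such background would recur in all three preparations, and neither input nor BSA standards would expose it.

No share of DNA-bound protein should be reported from this protocol. The 60% describes only stained material recovered from the beads, which is likely to be mostly background after bait digestion. Benzonase should be omitted from lysis and capture, with untagged-DNA and mock-transfected samples processed alongside. It can instead be added after washing to release DNA-tethered proteins selectively. The two strongest bait-dependent bands can then be expressed as an approximate share of that background-corrected eluate.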